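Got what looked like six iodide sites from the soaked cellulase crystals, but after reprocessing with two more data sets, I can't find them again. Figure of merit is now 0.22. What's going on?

Most likely the two new data sets are diluting the signal, because iodide occupancy varies between soaks and soaking can make crystals non-isomorphous. A figure of merit of 0.22 is weak, but can't by itself tell you whether the sites were real.

Go back to the original data and process each new set separately, keeping Friedel mates apart. Compare cells, anomalous half-set correlations and intensity correlations between sets. Cell differences approaching 1%, or little anomalous signal, argue for leaving a set out. If two good sets correlate poorly, check for alternative indexing by running POINTLESS with the original as reference. Trim late frames if they show decay, then add sets back only if the anomalous correlation improves.

The other possibility is that the six sites were noise. Rerun SHELXD on the original data with several thousand trials, cutting where anomalous correlation falls below about 30%. A real solution usually stands apart in CCall versus CCweak, and one hand gives a better map in SHELXE. Compare sites with phenix.emma, since an origin shift can disguise a match. If they hold up, give them directly to Phaser and skip the search.

Failing that, try molecular replacement with a homolog or AlphaFold model followed by MR-SAD, or soak fresh crystals in 0.5 M iodide for 30 to 60 seconds and collect near 7 keV.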